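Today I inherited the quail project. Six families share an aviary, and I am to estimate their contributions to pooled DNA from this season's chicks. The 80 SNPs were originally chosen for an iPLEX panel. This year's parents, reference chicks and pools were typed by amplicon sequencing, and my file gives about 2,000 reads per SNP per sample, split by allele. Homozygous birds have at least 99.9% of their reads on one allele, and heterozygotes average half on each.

These numbers arise from counting reads that carry each allele. Mass spectra are different, since baseline noise can lend area to an absent allele. With those, I would subtract each area's uncertainty and calibrate pools on all three genotype means. Here I have no peak baseline, and my genotypes already sit at essentially 0, 0.5 and 1. I will simply divide B reads by total reads, fit the pool frequencies to parental mean frequencies by nonnegative least squares, and rescale the six contributions to sum to one.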